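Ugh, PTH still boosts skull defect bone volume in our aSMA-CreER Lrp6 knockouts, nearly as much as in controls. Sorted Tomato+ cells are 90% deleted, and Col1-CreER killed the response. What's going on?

My best bet is that PTH is working through dural osteoblasts your aSMA-CreER never hit. In small parietal defects, over half the new bone can form on the dural surface, while aSMA mainly labels the outer surface and leading edge, so total volume can hide a real loss. The 90% describes only Tomato+ cells. Col1-CreER hits all three sites, which would explain why it killed the response.

There are three possibilities, likeliest first:

- The aSMA lineage builds only part of the bone. Try dosing on days 0, 2, 4 and 6 if you only dosed beforehand, though dural labeling will probably stay low.
- Unlabeled cells outcompete the mutants. Longer induction may help, but you may need a broader driver such as Gli1-CreERT2.
- The lineage builds the bone but doesn't need Lrp6 to respond. The requirement could lie in existing osteoblasts or osteocytes that signal to it.

To separate them, trace new bone from the cement line and count the Tomato+ share of Osterix+ cells at each site, including at least 0.5 mm of flanking bone. Compare both genotypes, with and without PTH, using Cre-positive controls and any sections you already have. A response lost only at labeled sites points to partial coverage, and a share that drops only in knockouts means replacement. A normal response at well-labeled sites favors the third explanation, provided deletion holds in those cells at harvest.

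Next time, give calcein seven and two days before harvest to see which cells sit on active surfaces. Test the genotype by treatment interaction at each site too, since "nearly as much" could hide a partial loss.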